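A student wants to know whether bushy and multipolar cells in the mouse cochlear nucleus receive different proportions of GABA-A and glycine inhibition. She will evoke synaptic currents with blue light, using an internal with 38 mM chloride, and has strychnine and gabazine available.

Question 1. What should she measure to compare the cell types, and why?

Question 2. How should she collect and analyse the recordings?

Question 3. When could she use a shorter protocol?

Answer 1. She should measure both reversal potentials and, unless they clearly agree, compare slope conductances within each cell. Current equals conductance times driving force, so amplitude ratios represent conductance ratios only when driving forces match. In this preparation GABA-A currents can reverse 10–15 mV negative to glycine currents and up to roughly 30 mV negative to calculated ECl. Bushy cell reversals lie nearer ECl, so an apparent difference between cell types could come from driving force alone. Using slopes follows from this logic, though their accuracy has yet to be set against single-voltage ratios here.

Answer 2. With a caesium internal containing 3 mM QX-314, she should evoke currents from −107 to +13 mV in randomized 10 mV steps. Four repeats, with trials 10 seconds apart, take about nine minutes per condition. She repeats the series in 2 µM strychnine to isolate GABA-A, then adds 10 µM gabazine to confirm complete block.

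Next she subtracts baselines, averages current over 4–20 ms after light onset, and corrects voltages for junction potential and uncompensated series resistance. Control minus strychnine estimates glycine, provided the recording is stable and the currents add linearly. Each curve's zero crossing is its reversal, and its slope at −60 mV is its conductance. None of this repairs poor dendritic clamp.

Answer 3. Because laboratories obtain different results, her own cells must decide. She should examine about five of each type and measure drift in time-matched recordings without the blockers. A gap larger than drift and error shows that single-voltage ratios are biased, without revealing why the reversals differ. A poorly resolved component settles nothing.

With clearly matching reversals, she can record at one voltage well away from that value. For a rough ratio, she can hold far from both, for example at +42 mV. In all other cases she should keep the full series.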